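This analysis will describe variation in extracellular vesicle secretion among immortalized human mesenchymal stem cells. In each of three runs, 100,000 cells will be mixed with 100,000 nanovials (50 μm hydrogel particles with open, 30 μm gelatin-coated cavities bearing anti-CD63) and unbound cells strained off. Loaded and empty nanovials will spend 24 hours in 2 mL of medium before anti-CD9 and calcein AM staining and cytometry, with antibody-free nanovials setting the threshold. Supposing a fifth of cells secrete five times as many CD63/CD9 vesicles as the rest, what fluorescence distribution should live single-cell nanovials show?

Your cavities are open, so some vesicles will escape and reach neighbours over 24 hours. However, a vesicle starts within micrometres of its own capture surface, whereas escapees spread through the medium and are shared among many particles. That should mainly add a common background. To erase the difference, this would have to overwhelm local capture, which is unlikely. Your empty anti-CD63 nanovials will show its size, whereas antibody-free ones cannot.

Anti-CD9 can also stain the cell itself, adding an offset and some spread. This would obscure the pattern only if it rivalled the captured vesicle signal, and cell-loaded, antibody-free nanovials let you measure it. For illustration, a combined background equal to the ordinary cells' signal would turn a fivefold difference into a threefold one, which should remain visible.

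You should therefore see a main population containing about 80% of live single-cell nanovials and a brighter one containing about 20%. On a logarithmic axis, expect two peaks, or a bright shoulder if variation within each group is broad. Their separation should approach fivefold, or 0.7 log units, after background subtraction while capture remains linear, and will be smaller in raw fluorescence.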